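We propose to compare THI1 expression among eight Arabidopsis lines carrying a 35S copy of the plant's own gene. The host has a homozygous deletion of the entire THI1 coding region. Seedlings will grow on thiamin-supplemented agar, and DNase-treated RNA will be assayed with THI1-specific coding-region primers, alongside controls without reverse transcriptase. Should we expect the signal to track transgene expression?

Review: Genomic DNA is the obvious concern, but the DNase treatment and controls cover it.

The primers ignore a transcript's origin, and measurements that lump sources together can bury a change in one. Standard anatomical compartments similarly obscure the fly brain regions that differ most between the sexes. In plants with added THIC and THI1, totals can look normal despite a tenfold or greater gain in free thiamin, apparently because native expression falls.

That requires a native transcript for the primers to count, and this host has no coding region from which to make one. Every THI1 message detected must come from the construct, so the signal should track its expression. Run the assay as proposed, normalise to stable reference genes, and rank the eight lines directly.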